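Electrode recordings from isolated chick retina are meant to capture normal responses to light. However, corners on the excised piece tend to start a spreading wave of depolarisation, probably through small injuries, which can leave healthy retina looking unresponsive.

Similarly, a fluorescent sensor for the signalling protein TC10 is almost fully active in attached cells but falls to baseline after trypsin detachment. The precise trigger is unknown. Both measurements describe cells already changed by being readied for the instrument.

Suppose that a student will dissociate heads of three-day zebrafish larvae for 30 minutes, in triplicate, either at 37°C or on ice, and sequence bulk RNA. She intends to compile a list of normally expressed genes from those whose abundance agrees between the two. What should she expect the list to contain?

Neither preparation leaves the cells undisturbed, and shared provocation can produce shared responses. Digestion is her equivalent of the cut or the detachment, except that it raises stress transcripts where those treatments lower a signal. Her list may therefore mix native genes with induced ones.

Specifically, larval cells continue to transcribe heat shock genes on ice, and also mount a cold-specific response. Stress transcripts that agree between digests remain of unresolved origin.

She should supply 10 mM 4-thiouridine throughout both digests, protected from light, and alkylate the extracted RNA with 10 mM iodoacetamide for 15 minutes at 50°C. An unlabelled digest gives the background T-to-C conversion rate. Genes with high conversion rates in the digests, but not in intact larvae labelled equally long, should be marked as induced.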